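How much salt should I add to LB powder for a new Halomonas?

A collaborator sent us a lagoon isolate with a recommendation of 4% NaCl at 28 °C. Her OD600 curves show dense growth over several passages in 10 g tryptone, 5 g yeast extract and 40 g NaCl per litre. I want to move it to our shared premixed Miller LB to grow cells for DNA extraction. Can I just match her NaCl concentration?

Best answer: Yes, match it. Copying a recommended NaCl level causes trouble when the base medium changes, particularly from Marine Broth to LB. Halomonas strains often need more NaCl after that move, and the resulting failure is easily mistaken for a mineral requirement. In that situation, 8% would be the sensible starting point.

Your collaborator's recipe, however, is already LB. It has the same amounts of tryptone and yeast extract as your powder, so her 4% was established in the base medium you will be using. There is no reason to search for a new salt level.

Miller LB supplies 10 g NaCl per litre. Dissolve the usual 25 g of powder with another 30 g NaCl, bring it to one litre and autoclave. Inoculate and shake at 28 °C, using sterile medium from that batch as your OD600 blank. Revival from frozen stock can take longer than one night, so let the culture become turbid before passaging or harvesting. Record the medium as "LB, 4% total NaCl" so that the next person counts the salt in the powder too.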